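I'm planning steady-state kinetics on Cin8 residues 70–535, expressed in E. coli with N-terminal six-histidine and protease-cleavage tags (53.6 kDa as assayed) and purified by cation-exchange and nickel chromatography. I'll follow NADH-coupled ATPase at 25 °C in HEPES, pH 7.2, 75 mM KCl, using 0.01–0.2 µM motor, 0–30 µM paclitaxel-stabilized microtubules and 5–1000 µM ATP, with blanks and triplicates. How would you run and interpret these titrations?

I'd run two titrations with the protein as it is, and expect both to be roughly hyperbolic. Vary microtubules at 1 mM MgATP to obtain kcat and K0.5,MT, then vary ATP at near-saturating microtubules to obtain Km,ATP. The two maximal rates should agree.

Could the tags distort those constants? They would need to obstruct the nucleotide pocket or tubulin-binding face, or add substantial positive charge. Yours sit on a flexible N-terminus away from both sites, and histidines are mostly uncharged at pH 7.2, so any effect should be small. I'd leave them on and report the construct.

For the reactions, include a few millimolar magnesium, about 2 mM phosphoenolpyruvate, 0.2–0.3 mM NADH and excess pyruvate kinase and lactate dehydrogenase. Keep paclitaxel and salt constant across the series. Regeneration holds ATP steady even at 5 µM, and doubling the motor should double the rate if the coupling enzymes are keeping up.

Take the linear A340 slope, subtract the matching no-motor blank, and divide by 6,220 M⁻¹ cm⁻¹, the path length and the motor concentration, using 53.6 kDa per head. As a rough guide, 0.1 µM motor turning over once per second loses 0.04 absorbance units per minute in a 1 cm path. I'd use more motor for the slow basal rate and less when stimulated.

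Fit the microtubule series to a hyperbola with a basal offset, expressing concentration as polymerised tubulin dimer. Keep motor well below K0.5,MT, or use the quadratic binding form if the two are comparable. Fit the ATP series to Michaelis–Menten, with confidence intervals from the replicates.

Then kcat gives maximal turnover per head, and its ratio to the basal rate gives microtubule activation. K0.5,MT and Km,ATP are half-saturation constants for the cycling motor at 75 mM KCl, rather than equilibrium dissociation constants.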